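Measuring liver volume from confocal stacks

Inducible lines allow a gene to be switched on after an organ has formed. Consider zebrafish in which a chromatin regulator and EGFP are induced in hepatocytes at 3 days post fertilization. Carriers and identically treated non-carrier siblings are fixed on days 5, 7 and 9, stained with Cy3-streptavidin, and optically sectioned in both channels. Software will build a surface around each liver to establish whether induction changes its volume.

Choose the channel before building any surfaces. Streptavidin reports endogenous biotin, and disturbed hepatocytes can stop staining while remaining in place, as happens with UHRF1 overexpression. Because control livers still stain, uniform Cy3 segmentation turns lost signal into apparent lost volume. Editing surfaces by hand cannot recover it, and excluding dark specimens may eliminate the affected group.

1. Search each age for EGFP-positive liver without Cy3. Bright siblings from the same batch argue against a failed stain.
2. If such tissue appears, select an age when carriers show both signals and segment each channel independently.
3. Average ln(EGFP volume / Cy3 volume) across larvae and exponentiate. The confidence interval should stay close to one relative to the effect sought, and the ratio should not depend on size.
4. Given agreement, use EGFP for carriers and Cy3 for siblings at all ages, and state this. Otherwise, breed an independent liver reporter into both groups.

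Support for this substitution is limited to early projected areas in one model, so verify some older livers histologically. Record staining loss as its own phenotype.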